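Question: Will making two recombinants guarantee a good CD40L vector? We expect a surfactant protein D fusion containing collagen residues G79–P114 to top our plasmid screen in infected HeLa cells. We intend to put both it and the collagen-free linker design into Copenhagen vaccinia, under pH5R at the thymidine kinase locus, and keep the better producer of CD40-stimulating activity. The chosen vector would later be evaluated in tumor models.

That segment, cassette and cell line are exactly where the screen ranking is known to reverse. Expect the linker virus to give much more active HeLa supernatant, because the collagen virus yields less protein. Your plan avoids that low yield without curing it, and the advantage isn't guaranteed in other cells or animals.

Go ahead with identically seeded cultures at a multiplicity of 0.1, reading activity and a supernatant immunoblot at 48 hours. Choose your lead from those results, and include both viruses in the first tumor model comparison.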